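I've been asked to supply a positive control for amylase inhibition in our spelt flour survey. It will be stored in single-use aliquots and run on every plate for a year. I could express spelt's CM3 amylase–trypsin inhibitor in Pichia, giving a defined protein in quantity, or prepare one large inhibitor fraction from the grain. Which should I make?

Repeated thawing is the usual threat to a long-serving control, but single-use aliquots avoid it.

What gives me pause is swapping a natural assembly for one piece made by another organism. The sequence carries over, but the activity may not, perhaps owing to lost partners or different processing. A yeast-made spelt subunit might leave amylase untouched, and I would then blame good plates for a failed control.

I can only suspect this for spelt, but the wheat precedent is close. Pichia-derived 0.19, CM1 and CM3 reportedly inhibit neither α-amylase nor trypsin, and human-cell CM3 fails against both too. The best-supported readout for that last protein is α-glucosidase inhibition, which is thinly documented and wouldn't validate my amylase plates anyway.

I'll prepare the grain fraction, titrate it against the survey's amylase, and aliquot it for use at about 50% inhibition. I'd accept a recombinant replacement only after a fresh batch inhibited that same enzyme dose-dependently and a mock purification did not.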